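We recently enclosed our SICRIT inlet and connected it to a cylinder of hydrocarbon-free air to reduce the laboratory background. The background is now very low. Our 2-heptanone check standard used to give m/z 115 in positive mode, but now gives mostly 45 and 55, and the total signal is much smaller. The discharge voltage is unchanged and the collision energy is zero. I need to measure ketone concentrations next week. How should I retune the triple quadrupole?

Restore the humidity before you retune anything. Your enclosure shut out the room's water along with its contaminants. Ionisation probably remains proton transfer, but the donor is now m/z 29, thought to be N₂H⁺. Nitrogen holds a proton so weakly that handing it to a ketone liberates over 300 kJ/mol, more than twice what hydronium gives. The ketone breaks up as it would in a collision cell, so gentler tuning is unlikely to bring 115 back. Nor should you count on an NO⁺ adduct at 144.

Look at a blank from m/z 10 upward for 29, 30 and 32. Then fit a pure-water bubbler carrying roughly three quarters of the inlet flow. After at least eight minutes, check for water clusters at 37 and 55 in the blank, and for 115 and its hydrate at 133 in the standard. Make fresh calibrations and keep the humidity fixed.

As the explanation rests on limited evidence, test it by fragmenting the recovered 115 near 20 V in argon. You should see your present peaks reappear.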